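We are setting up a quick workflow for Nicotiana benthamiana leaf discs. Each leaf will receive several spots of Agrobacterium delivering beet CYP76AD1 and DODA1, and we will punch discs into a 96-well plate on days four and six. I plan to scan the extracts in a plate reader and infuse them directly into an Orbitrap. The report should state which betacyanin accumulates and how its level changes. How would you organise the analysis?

Add a chromatographic run, because a plate scan and an accurate mass cannot name this pigment. When these leaves transiently express the two beet genes with no added glucosyltransferase, the main betacyanin is gomphrenin I, and betanin is a trace at most. A host enzyme probably attaches the glucose at position 6. Both compounds peak at 538 nm and give [M+H]+ at m/z 551.1. As isomers they have the same exact mass, so the Orbitrap's resolution will not help.

1. Obtain standards of both betanin and gomphrenin I. The identification depends on these more than on anything else.
2. Add control spots that also express the 5-O-glucosyltransferase Db5GT, keeping them well apart from the others. Use 35S-driven genes and cultures diluted to OD600 0.2. These spots will make betanin.
3. Reserve a pooled extract for each mix on each harvest day. Take extra two-gene discs, since they will hold far less betacyanin than the controls, along with variable amounts of yellow betaxanthins.
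4. Inject the pools and both standards onto an RP18 column in one session. Run 2–22% acetonitrile in 0.1% formic acid over 20 minutes at 0.6 ml/min.
5. Assign each peak by retention time, supported by mass and absorbance. Expect the main two-gene betacyanin to match gomphrenin I and to separate from the control peak. If it seems to match betanin, verify that your column resolves the standards before accepting that.
6. Use the plate reader to follow total betacyanin across the individual discs, with uninfiltrated leaf extract as the background.

If the project needs betanin, put Db5GT in every spot. Otherwise keep your two-gene design, plan for a low yield of gomphrenin I, and book the column run along with the first plate.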